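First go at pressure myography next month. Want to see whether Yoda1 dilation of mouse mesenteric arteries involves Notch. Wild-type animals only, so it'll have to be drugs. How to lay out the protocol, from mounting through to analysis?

I'd compare Yoda1 dilation in paired segments from each mouse, one with DAPT and one with vehicle, since Yoda1 responses may not repeat cleanly after washout. Allow a week or two to practise cannulation first.

1. Dissect second- or third-order arteries in cold physiological saline, choosing branch-free lengths. Tie onto one cannula, gently flush out the blood and secure the other end. Keep bubbles out, as they strip the endothelium.
2. Warm to 37°C at pH 7.4, raise the pressure gradually to 60 to 70 mmHg and straighten any buckling. Check for leaks and equilibrate for 45 minutes without flow.
3. Test with 60 mM KCl, wash, then constrict with phenylephrine and add 10 µM acetylcholine. Set an acceptance threshold beforehand, such as 70% dilation.
4. Wash and incubate with 10 µM DAPT or matched DMSO for 60 minutes, keeping it present afterwards. Alternate which treatment goes first.
5. Constrict by 30 to 40% with phenylephrine, usually 1 to 3 µM, matching tone between groups. Switch to U46619 if the tone fades or oscillates.
6. Add Yoda1 cumulatively from 0.1 to about 20 µM, waiting for each plateau and watching for precipitate. Include a DMSO time control. If responses are weak, try luminal delivery with matched flow in the controls.
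7. Finish with 10 µM sodium nitroprusside, then calcium-free saline with 2 mM EGTA for passive diameter.
8. Calculate percentage dilation as 100 × (diameter minus constricted diameter)/(passive minus constricted diameter). Compare curves with a mixed model, counting mice as replicates. Six to eight is a reasonable starting estimate.

In a few vessels, remove the endothelium to check that the dilation depends on it. If DAPT reduces the response, confirm with the ADAM10 inhibitor GI254023X at about 5 µM, and retest acetylcholine to look for general endothelial impairment.

A modest loss with DAPT alone doesn't implicate Notch, because DAPT can weaken the endothelial calcium response to Yoda1, which drives the dilation. GI254023X appears to spare that response. Intact arteries may behave differently from cultured cells, so before crediting Notch, measure Yoda1 calcium responses in vessel endothelium or freshly isolated cells with each inhibitor, matching doses and timing.

Dilation within minutes is too fast for new transcription, so a negative result would leave a slower role for Notch open. Testing that would mean dosing the mice for several days beforehand.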